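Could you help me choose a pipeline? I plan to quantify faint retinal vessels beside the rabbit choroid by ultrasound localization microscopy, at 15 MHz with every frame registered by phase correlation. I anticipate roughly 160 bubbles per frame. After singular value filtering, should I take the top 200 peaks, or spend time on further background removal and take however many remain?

Eye movement would be most people's first concern, but your registration addresses it.

What matters is that your first option dismisses candidates on strength alone, before anything else can vouch for them. Losses from such rules fall on whichever group is naturally weakest. Cell biologists meet this when they count only visible organoids and overlook progenitors whose clones are tiny.

For you, that group is the retinal bubbles. Clutter and noise will probably take more than the forty spare places and displace these dim bubbles, leaving a handsome choroid beside an apparently bloodless retina.

Take the second route, since a cap with headroom can still wipe out a layer. If you do try the first and see no retina, repeat it with only the cap removed before blaming flow or the probe. Use that image purely for diagnosis, as false localizations will spoil its numbers. To quantify, high-pass filter leftover tissue signal near 50 Hz, or lower for slow flow, and subtract the standard deviation of vitreous intensity. Only then localize, treating each flow direction separately.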